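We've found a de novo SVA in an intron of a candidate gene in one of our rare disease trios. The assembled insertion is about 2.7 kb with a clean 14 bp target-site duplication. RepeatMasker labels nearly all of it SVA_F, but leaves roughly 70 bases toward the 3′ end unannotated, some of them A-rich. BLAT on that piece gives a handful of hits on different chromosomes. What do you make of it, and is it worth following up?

It could well be a short 3′ transduction, carried along when transcription ran past the source SVA's polyadenylation signal. The hits might be the source and its other offspring, although A-rich sequence also matches by chance.

1. Check the layout. SVA, other sequence and a final poly(A) tail before the duplication supports transduction, even without an internal A-rich stretch. Simple A-rich repeats alone suggest a degenerate tail.
2. Trim the poly(A) and search GRCh38 and T2T-CHM13. Set aside hits followed by poly(A) or enclosed with an SVA inside one target-site duplication, as these are probably other offspring. The original locus lacks both features and is usually present in chimpanzee.
3. Look just upstream of that locus for a full-length SVA, and confirm it by finding its own target-site duplication within your untrimmed 70 bases. Check the parents' reads too, as the source may be non-reference.

The insertion deserves follow-up either way, since intronic SVAs can disrupt splicing, particularly in the sense orientation. Confirm it by junction PCR in the trio, then test splicing and allelic expression in cells expressing the gene, with and without cycloheximide to reveal transcripts lost to nonsense-mediated decay.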